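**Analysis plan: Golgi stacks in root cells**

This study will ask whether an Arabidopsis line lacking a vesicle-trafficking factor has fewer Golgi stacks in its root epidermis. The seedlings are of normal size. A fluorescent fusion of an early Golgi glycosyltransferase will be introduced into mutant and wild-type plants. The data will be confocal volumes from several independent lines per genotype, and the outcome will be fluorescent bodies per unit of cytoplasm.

Reporter validation will precede counting, because stacks carrying less enzyme could be scored as absent. Normal growth does not exclude this. In ecm9Δ budding yeast, growth is normal although Anp1 and Mnn9 are difficult to tag at their own loci and reduced in purified Golgi. That evidence is narrow, and whether plant transgenes behave likewise must be checked here.

Both genotypes will receive the candidate and, in parallel, a control fusion known to be well tolerated. If the control also fails, we will troubleshoot transformation. If the candidate alone fails, and only in the mutant, we will try another reporter or tag without concluding that the combination is lethal.

Across the recovered lines, we will compare total and punctate fluorescence under identical settings. Counts from a reporter that is dimmer or more diffuse in the mutant will be considered unreliable.

A second marker of the same compartment will come from outside the glycosyltransferases, since those enzymes can decline together. Agreement will count as support rather than proof. Without it, we will report only a changed reporter pattern.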